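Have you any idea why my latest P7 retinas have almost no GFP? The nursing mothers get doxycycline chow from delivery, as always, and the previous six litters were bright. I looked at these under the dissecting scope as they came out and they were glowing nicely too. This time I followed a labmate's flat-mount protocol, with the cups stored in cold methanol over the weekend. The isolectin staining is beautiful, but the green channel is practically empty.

The methanol is almost certainly responsible. It denatures GFP and destroys its fluorescence while leaving isolectin binding intact. Since the retinas glowed at dissection, your induction worked.

The protein is usually still detectable, so try rescuing them:

1. Float off the coverslips, wash in PBS and block for an hour in 5% serum with 0.3% Triton.
2. Incubate with polyclonal anti-GFP, around 1:500, for one or two nights at 4°C.
3. Wash well and add secondary at 1:500 overnight, choosing a channel clear of your isolectin.

Try one retina first, ideally beside a GFP-negative littermate. Next time, fix in 4% paraformaldehyde for one to two hours on ice and store in PBS at 4°C in the dark. Avoid comparing antibody-stained intensities with native GFP from earlier litters.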